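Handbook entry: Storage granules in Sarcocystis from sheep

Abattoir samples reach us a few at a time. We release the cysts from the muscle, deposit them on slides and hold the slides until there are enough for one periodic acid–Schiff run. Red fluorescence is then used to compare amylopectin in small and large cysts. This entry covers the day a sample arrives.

1. Fix slides for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS). Amylopectin is water-insoluble, so it needs no alcohol to hold it in place.
2. Keep them in PBS at 4 °C. Fixing and storing in −20 °C methanol dims Toxoplasma cysts, preserving trends but making reserves look smaller.
3. Handle every delivery alike, because intensities from different fixatives cannot be pooled.
4. Split an early sample to compare both fixation routes and short versus long storage. The dimming evidence is qualitative and from another parasite, and shelf life in PBS is unknown.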